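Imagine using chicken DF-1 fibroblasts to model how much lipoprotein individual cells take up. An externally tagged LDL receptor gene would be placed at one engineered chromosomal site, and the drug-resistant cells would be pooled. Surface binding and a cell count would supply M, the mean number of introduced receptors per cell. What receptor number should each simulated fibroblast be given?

Ordinarily each gets M, but binding measures only a sum, which cannot reveal individual shares. HEK293 pools given GPR18 by Flp-In targeted integration share it very unequally, some cells having none detectable. Should these fibroblasts do likewise, M would hide both extremes.

Stain them live and chilled beside parental cells. Let I be each cell's background-subtracted intensity, floored at zero. With staining proportional to receptor number R, we have R = kI. Averaging gives k = M/mean(I), so R = M × I/mean(I).

Keep M for one tight positive peak. For a broad spread, start by resampling these R values.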